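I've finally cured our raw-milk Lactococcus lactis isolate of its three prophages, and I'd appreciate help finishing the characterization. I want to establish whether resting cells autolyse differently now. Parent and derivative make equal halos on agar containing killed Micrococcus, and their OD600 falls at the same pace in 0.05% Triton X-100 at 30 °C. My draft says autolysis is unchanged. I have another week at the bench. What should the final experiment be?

Hold that sentence until you have compared them at 37 °C without detergent. Triton permeabilizes membranes, so it can make strains look identical when their difference depends on the membrane. Halos mainly report wall-degrading activity and can miss the same difference. Plain buffer at 30 °C is often too slow to help, whereas warming encourages lysis without detergent.

Here is how I would spend the week.

1. Start three or more independent cultures of each strain and harvest at an OD600 of roughly 0.6.
2. Spin for 15 minutes at 5,000 × g and 4 °C. Give the pellets one wash in 50 mM potassium phosphate, pH 7.0, then adjust to roughly 0.7 in the same buffer.
3. Divide every suspension among plain buffer at 30 °C, 0.05% Triton at 30 °C, plain buffer at 37 °C and 0.05% Triton at 37 °C. Each temperature needs its own plate. If you must economize, cut heat-killed controls first and protect both warm conditions.
4. Take OD600 readings every quarter of an hour, and keep going if the curves remain shallow.
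5. After blank subtraction, express lysis as 100 × (1 − ODt/OD0), with OD0 the initial reading and ODt the later one.
6. Ask whether the strains differ within each condition by more than your cultures vary, then do it all again on a second day.

Two nearly flat curves are inconclusive. A gap confined to plain buffer, together with your equal halos, would suggest a membrane-related change, although it would not prove one. A gap that survives Triton would point more towards hydrolases or the wall. Either strain could be faster, since prophages can protect cells despite carrying lysins.

If they separate, test any partially cured intermediates in that condition, and later restore the suspected prophage to exclude incidental mutations. This behaviour is known from just one strain family, so I can't predict its size in yours. Limit your claim to resting cells in buffer.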